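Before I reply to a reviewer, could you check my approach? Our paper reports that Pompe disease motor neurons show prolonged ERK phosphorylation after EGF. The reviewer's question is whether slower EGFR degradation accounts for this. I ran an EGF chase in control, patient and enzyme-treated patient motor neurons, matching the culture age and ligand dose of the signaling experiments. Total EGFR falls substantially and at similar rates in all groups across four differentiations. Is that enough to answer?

Yes, this is the right experiment. A lone reporter becomes a problem when it stands in for receptor degradation as a whole. In storage disease, neurons may dispose of EGFR yet retain cargo taken up by another route, and progenitors may conceal a defect that appears later.

Your reviewer is asking about EGFR itself, and you measured it in the same neurons and conditions that show prolonged signaling. Adding a raft receptor such as CAR would not help answer that question.

Finish the standard analysis. Using unsaturated exposures, calculate percent remaining as 100 × (EGFR/actin at each harvest) ÷ (EGFR/actin at time zero). Plot each differentiation, and report the difference between patient and control with a confidence interval. Make sure your harvests cover the period when the ERK responses diverge.

Provided that the interval excludes a meaningful delay, reply that ligand-induced EGFR degradation is preserved in these motor neurons and is unlikely to explain the prolonged signal. Name EGFR in the figure heading too, and send the response without adding another receptor.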